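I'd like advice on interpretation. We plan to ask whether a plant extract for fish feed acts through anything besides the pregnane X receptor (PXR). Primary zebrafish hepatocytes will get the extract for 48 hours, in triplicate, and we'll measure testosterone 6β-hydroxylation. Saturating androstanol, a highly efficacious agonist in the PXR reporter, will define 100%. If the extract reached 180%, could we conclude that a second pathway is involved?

Your argument takes a compound that excels in one assay as the upper limit in another. But a plateau belongs to the compound and the cell together. Where the reference falls short in the new cell, anything scaled against it looks extraordinary.

Androstanol is such a reference in hepatocytes, conceivably because they metabolise steroids, though the reason is unsettled. Your 100% would be set low, and you might go hunting for a second pathway that isn't there.

The reporter anticipates inducing concentrations in these cells reasonably well, but it can misrank maximal activities. Phenobarbital, the lesser reporter agonist, would score about 200% on your scale. It manages this without the constitutive androstane receptor, which fish lack, and at concentrations that activate PXR. So 180% would not establish your conclusion.

Add a phenobarbital series up to about 3 mM, checking viability, and argue from potency. Run full curves of the extract in both the reporter and hepatocytes, and measure ethoxyresorufin O-deethylase as a marker of the aryl hydrocarbon receptor. If 6β-hydroxylation rises over the range that activates the reporter, PXR remains a sufficient explanation. If it rises together with the marker at much lower doses, you have provisional evidence for another route.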